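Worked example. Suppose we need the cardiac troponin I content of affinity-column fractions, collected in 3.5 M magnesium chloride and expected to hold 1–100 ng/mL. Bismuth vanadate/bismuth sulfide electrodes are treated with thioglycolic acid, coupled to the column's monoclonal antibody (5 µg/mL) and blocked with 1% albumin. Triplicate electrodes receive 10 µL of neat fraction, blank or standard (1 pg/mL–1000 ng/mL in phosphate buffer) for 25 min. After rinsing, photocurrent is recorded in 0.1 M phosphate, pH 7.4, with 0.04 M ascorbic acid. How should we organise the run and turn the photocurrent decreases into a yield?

The electrodes carry the same antibody from which 3.5 M magnesium chloride has just eluted the troponin. Neat fractions would therefore bind poorly and read falsely low against phosphate standards.

A 100-fold dilution leaves a tolerable 35 mM magnesium chloride and 10–1000 pg/mL troponin, within the standard range. Use Tris-buffered saline with carrier albumin, since phosphate could precipitate magnesium. Prepare standards and blanks in the same final mixture, run triplicates, and check recovery with a spiked fraction.

Plot blank-corrected photocurrent decrease against log concentration and interpolate each diluted fraction. The yield is the sum of measured concentration × 100 × fraction volume across all fractions.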